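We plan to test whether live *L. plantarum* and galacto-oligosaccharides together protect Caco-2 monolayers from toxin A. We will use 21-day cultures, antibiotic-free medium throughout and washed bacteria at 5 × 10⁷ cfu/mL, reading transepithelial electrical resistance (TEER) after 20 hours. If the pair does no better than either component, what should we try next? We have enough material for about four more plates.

Most people would first ask whether antibiotics had killed the bacteria, but your medium contains none. I would look at how long the organisms have to multiply. Given many hours, a dense population can reach its limit with or without extra food, so a supplement may show its value only when the starting numbers are small.

Your galacto-oligosaccharides could be in that position, and you might discard a useful pairing. This may partly explain why *L. rhamnosus* with milk oligosaccharides protects T84 cells best near 10⁵ cfu/mL and fails above 10⁷. For your materials it is only a suspicion, since some pairings fail even at the lower density.

Spend the next plates on fewer bacteria. Take 10⁵ cfu/mL as your first guess, and cover 10³ to 10⁸ in tenfold steps, with and without oligosaccharides, adding toxin two hours later. Include toxin-only and oligosaccharide-only controls. If the inoculum was hiding a benefit, combined protection should exceed the summed separate effects somewhere lower in the series. Keep acidic wells in the running, as protective cultures can reach pH 5, and don't select by toxin-free TEER, which can stay high at an excessive dose.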